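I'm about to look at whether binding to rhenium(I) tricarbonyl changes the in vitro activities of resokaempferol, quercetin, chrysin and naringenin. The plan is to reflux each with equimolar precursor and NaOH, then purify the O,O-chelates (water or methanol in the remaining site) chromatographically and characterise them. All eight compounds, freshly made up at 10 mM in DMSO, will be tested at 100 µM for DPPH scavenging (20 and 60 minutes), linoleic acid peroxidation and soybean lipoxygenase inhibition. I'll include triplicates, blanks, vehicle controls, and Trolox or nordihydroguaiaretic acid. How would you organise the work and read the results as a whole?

The first concern is whether the complexes survive in DMSO. At about 14 M against 10 mM complex, the solvent is in 1,400-fold excess and will probably replace coordinated water or methanol within minutes to hours. Removing an anionic chelate from low-spin d6 rhenium(I) should be much slower, so fresh stocks should retain their flavonoid. A few percent dissociation would release only a few micromolar ligand, too little to mimic comparable potency. An NMR spectrum of a stock at its working age can confirm this.

The DPPH supply sets a tighter limit. At a typical 50–100 µM, it can be exhausted by 100 µM quercetin, which reduces roughly four or more radicals per molecule, largely before 20 minutes. Resokaempferol and Trolox may also reach the ceiling, whereas chrysin and naringenin should react little. Two near-maximal readings therefore show that both compounds are active without ranking them.

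The plan works as a screen. Each ligand should run beside its complex at equal molarity and matched DMSO, with compound-only blanks for their absorbance, and any pair near maximum should be diluted through roughly 1–50 µM. The quercetin and resokaempferol pairs should lead in DPPH, with increases between 20 and 60 minutes indicating slower scavenging. Peroxidation and lipoxygenase may rank them differently, because partitioning and enzyme binding also contribute. Differences within each pair can reasonably be attributed to complex formation and should be reported assay by assay.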